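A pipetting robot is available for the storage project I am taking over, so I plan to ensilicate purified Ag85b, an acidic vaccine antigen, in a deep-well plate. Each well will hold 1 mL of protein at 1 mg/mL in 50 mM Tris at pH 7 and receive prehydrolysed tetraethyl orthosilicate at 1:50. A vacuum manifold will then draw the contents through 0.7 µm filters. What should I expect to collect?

As the plan stands, I should expect next to nothing. Ag85b can give essentially no powder in this buffer, with nearly all the protein passing through the filter. Dividing the same reaction among wells would only repeat the loss across the plate. Poor attraction to silica is a possible explanation, though it isn't proven.

What I need is 50 mM glycine at pH 7.4, in which capture of Ag85b is nearly complete. The released antigen keeps native-like secondary structure but shows slight fragmentation. Its activity isn't established, so I must test that myself.

I also can't let cloudy wells count as successes, since precipitate can form while the protein stays dissolved. Before filling a plate, I'll run two glycine wells alongside protein-free blanks and take their pH after mixing. An hour later, I'll transfer them to tubes, pellet at 14,500 × g, and rinse with 200 µL of water. Assaying the supernatant and rinse against standards in matching buffer will show what escaped.

If little escapes and the filters hold the particles, I'll program the robot for glycine, match that pH, and put a receiver plate underneath so that I can assay the filtrates.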